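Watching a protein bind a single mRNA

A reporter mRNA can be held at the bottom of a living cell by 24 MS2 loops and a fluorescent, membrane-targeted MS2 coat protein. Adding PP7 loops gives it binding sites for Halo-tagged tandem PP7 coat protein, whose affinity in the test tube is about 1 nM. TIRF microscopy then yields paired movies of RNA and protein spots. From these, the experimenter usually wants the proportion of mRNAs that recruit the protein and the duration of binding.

Nanomolar affinity suggests minutes of binding, but in cells a visit to one loop averages only about 3.6 s, and the loop is occupied again and again. Imaging every 10–15 s misses most visits. Bridging the gaps joins different molecules, and demanding unbroken colocalisation discards functional reporters. Recruitment and dwell therefore need separate acquisitions.

To measure recruitment, label with about 100 nM bright far-red Halo ligand. Expose the protein for 500 ms, which blurs unbound molecules, and the RNA for 300 ms, every 2 s for 5 min. Call an mRNA positive if it colocalises for at least 8 s at least once, and report fractions for cells with more than 15 mRNAs. Expect almost no positives without loops, about half with one, and nearly all with twelve. These fractions do not describe time occupied.

To measure dwell, use one loop, since visits to several loops overlap. One-loop spots also provide the single-molecule brightness standard. Label with about 1 nM ligand, expose for 100 ms, and keep the frame interval near a tenth of the mean dwell τ or shorter, adjusting after a pilot. Segment traces into on and off states with minimal bridging. Fit an exponential to the on-times, allowing for the detection limit and truncated tracks. Never apply the 8 s filter here: a threshold T retains about exp(−T/τ) of visits, roughly one in ten. Off times depend on free protein concentration and labelling, so they do not directly give affinity.

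Finally, vary the laser power and test a loop with roughly tenfold weaker affinity. If power has little effect, the weaker loop shortens visits, and the RNA remains visible, read disappearance as dissociation. A small photophysical contribution remains possible.

The cause of the fast exchange is unknown, and the 3.6 s value applies to one construct on anchored RNA in U2OS cells. Remeasure it for other fusions, coat proteins or cells.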